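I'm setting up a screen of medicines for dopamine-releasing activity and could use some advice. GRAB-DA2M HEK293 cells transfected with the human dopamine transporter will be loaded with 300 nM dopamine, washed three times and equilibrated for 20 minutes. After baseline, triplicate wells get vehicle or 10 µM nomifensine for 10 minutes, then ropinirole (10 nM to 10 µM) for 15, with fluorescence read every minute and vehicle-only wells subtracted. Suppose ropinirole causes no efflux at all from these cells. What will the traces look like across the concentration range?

Suppose the screen reports ropinirole as a dopamine releaser, with stable baselines and quiet vehicle wells. Working backwards, the untested step is the assumption that only dopamine can brighten the sensor. GRAB-DA2M is built from the D2 receptor and largely retains its binding pocket, while ropinirole is a D2 agonist applied directly to that pocket. Vehicle subtraction cannot remove this signal because those wells contain no ropinirole. Direct activation is highly likely over a range reaching 10 µM.

Nomifensine should expose the problem, since it blocks the transporter and leaves the sensor available. However, it can also raise extracellular dopamine by preventing recapture of leaked transmitter. If that brings the sensor towards saturation, the subsequent ropinirole increment shrinks and resembles blocked efflux. This requires substantial leakage, so a modest offset is more likely after three washes, but it should be checked during the pretreatment.

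With no efflux at all, the traces should still rise within the first few reads and settle at sustained, concentration-dependent plateaus. As a rough expectation, the response will be small at 10 nM, clear by 100 nM to 1 µM, and approaching its maximum at 10 µM, which may be below dopamine's maximum. Nomifensine wells should show much the same curves, possibly from a higher starting point. The same series on unloaded sensor cells lacking the transporter would confirm direct agonism. Measuring actual release by ropinirole needs an independent readout, such as radiolabelled dopamine efflux or HPLC of the supernatant.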